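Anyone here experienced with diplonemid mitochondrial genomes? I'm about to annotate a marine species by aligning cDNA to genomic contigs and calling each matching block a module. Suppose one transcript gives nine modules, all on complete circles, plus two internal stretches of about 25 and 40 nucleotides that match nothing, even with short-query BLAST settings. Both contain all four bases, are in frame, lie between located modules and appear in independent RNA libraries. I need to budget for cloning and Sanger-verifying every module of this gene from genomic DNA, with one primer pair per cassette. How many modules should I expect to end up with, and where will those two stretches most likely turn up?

The obvious count is eleven, with two small modules on circles missing from the assembly. Yet an ordinary 40-nucleotide module should be easy to find if present, so I need either two missing cassettes or RNA that no longer resembles its template.

Independent libraries and an intact frame make artifacts unlikely. Diplonemids append uridines at module junctions, but that cannot produce stretches containing all four bases. Several tiny modules in a row could defeat BLAST, which I would take more seriously in a highly fragmented hemistasiid, though it requires many unseen pieces here.

What else happens to the transcript before it is sequenced? Diplonemid mitochondria also carry out C-to-U and A-to-I substitution editing, sometimes in clusters dense enough to change around half the positions over a few dozen bases. In cDNA these read as C-to-T and A-to-G changes. Such a patch can retain all four bases, reproduce across libraries and preserve the frame while leaving no seed for BLAST. If it occupies the end of a module, the alignment simply stops early, and calling each matching block a module puts the boundary in the wrong place. The template would then be sitting in what was labeled cassette flank, on a circle already assembled. That explains both gaps without any missing DNA.

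I can test this before ordering primers by extending the neighboring modules into their genomic flanks and realigning with A and G merged, and C and T merged. Contiguous matches whose differences run from genomic A to cDNA G and genomic C to cDNA T would be persuasive.

I expect nine modules, with moderate confidence, and both stretches should turn up as heavily edited ends of adjacent modules within the known cassettes. Budget for nine primer pairs, placed far enough out to include those extensions.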